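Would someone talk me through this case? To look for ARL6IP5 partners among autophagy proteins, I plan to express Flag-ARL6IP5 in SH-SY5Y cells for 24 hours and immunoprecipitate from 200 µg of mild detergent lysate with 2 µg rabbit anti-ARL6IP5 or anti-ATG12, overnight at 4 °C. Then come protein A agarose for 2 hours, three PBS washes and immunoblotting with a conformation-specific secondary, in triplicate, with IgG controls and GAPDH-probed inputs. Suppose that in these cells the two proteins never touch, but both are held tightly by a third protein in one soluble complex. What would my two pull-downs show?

An immunoprecipitation collects the antibody's target along with whatever stays attached to it through lysis and washing. Mild detergent and PBS washes generally preserve tight protein interactions, so a stable, soluble complex reaches the beads as a unit. The blot then tells you which proteins were in that unit, without revealing which ones were touching.

With an overexpressed bait, it is natural to ask whether the association could be forced by excess protein. For that to change the interpretation, the complex would have to form only at the raised concentration. Here you have specified that a third protein holds both tightly in these cells, so the complex is there to be recovered, and the prediction does not depend on how it arose. Extra Flag-ARL6IP5 would mainly add an unbound pool, lowering the fraction of bait that carries ATG12.

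Both pull-downs should therefore be positive. Anti-ARL6IP5 will bring down ARL6IP5, at roughly 22 kDa with the tag, together with ATG12. Anti-ATG12 will bring down ATG12 together with ARL6IP5. Most cellular ATG12 is covalently joined to ATG5, so expect its main band near 55 kDa, where your conformation-specific secondary will keep the antibody heavy chain from obscuring it. The IgG lanes should be blank or nearly so, and the inputs should show both proteins with even GAPDH. The two directions need not be equally strong, because the antibodies differ in efficiency and different proportions of each protein sit in the complex.

The bridging protein will be on the beads in both cases, but you won't see it unless you probe for it. Your blots will look just as they would for direct binding, and the correct conclusion is that ARL6IP5 and ATG12 associate in the same complex. Establishing direct contact would take a separate experiment, such as a binding assay with purified proteins.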